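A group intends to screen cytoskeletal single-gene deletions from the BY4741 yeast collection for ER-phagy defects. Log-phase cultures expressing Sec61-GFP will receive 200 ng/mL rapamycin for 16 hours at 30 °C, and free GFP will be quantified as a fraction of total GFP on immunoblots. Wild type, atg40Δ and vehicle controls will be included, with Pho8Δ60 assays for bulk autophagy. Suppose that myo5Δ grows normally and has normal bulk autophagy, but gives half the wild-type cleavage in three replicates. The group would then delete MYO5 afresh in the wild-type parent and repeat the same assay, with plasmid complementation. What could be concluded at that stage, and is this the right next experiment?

Half the wild-type cleavage in three replicates would persuade me that this particular strain processes less Sec61-GFP. All three cultures descend from one collection isolate, however, so they would share any secondary mutation, aneuploidy or mistaken identity. An effect of the deletion cassette on a neighboring gene would repeat just as faithfully.

Could the assay give that result without any change in ER turnover? Lower reporter expression is largely handled by taking free GFP as a fraction of the total. A weak rapamycin response or deficient vacuolar proteolysis should also reduce Pho8Δ60 activation, which is normal. Normal growth argues against general sickness, while the vehicle and atg40Δ controls show how much signal is induced and how much depends on that receptor. I do not see an obvious artifact that would slip past all of these, which leaves the link between genotype and phenotype as the main uncertainty.

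The proposed experiment addresses exactly that. If a fresh deletion reproduces the defect, a background mutation becomes very unlikely. A neighboring-gene effect would reproduce too, but should not be rescued by MYO5 on a plasmid, so complementation separates the two. If the fresh deletion behaves like wild type, I might wonder about compensation by Myo3, but that paralog is present in the collection strain as well. The simpler reading would be that losing MYO5 is insufficient and the original isolate carries something else. Either outcome tells the group what to do with the hit, and keeping the same assay makes the comparison direct.

Even successful rescue would not show that Myo5 acts at the ER itself, since its role in endocytosis and cortical actin could affect turnover indirectly. That question becomes worth pursuing once the gene is confirmed.

At the screening stage, I would conclude that the collection strain has a reproducible, partial defect in rapamycin-induced Sec61-GFP degradation without a detectable bulk autophagy defect, making MYO5 a candidate contributor to ER-phagy. Fresh deletion with complementation is the right next experiment, and I would go ahead with it as proposed.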